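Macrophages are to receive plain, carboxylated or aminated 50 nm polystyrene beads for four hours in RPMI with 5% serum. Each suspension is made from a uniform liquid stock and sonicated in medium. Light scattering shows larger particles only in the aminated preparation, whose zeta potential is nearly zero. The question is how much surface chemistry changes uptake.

Uptake depends on surface and aggregation, so isolating surface requires matched dispersions. Measured aggregation reflects three inputs: stock, medium and handling. Comparing stock with sonicated suspension changes two together, so it cannot implicate serum. Nor can charge loss, since nearly neutral aminated beads can initially stay single, while sonication harmless to other surfaces can aggregate them.

Therefore, hold stock and medium fixed. Divide one dilution, vortex one portion, sonicate the other, and measure immediately beside a medium blank. Broadening confined to the sonicated portion implicates handling, in which case use freshly vortexed beads.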